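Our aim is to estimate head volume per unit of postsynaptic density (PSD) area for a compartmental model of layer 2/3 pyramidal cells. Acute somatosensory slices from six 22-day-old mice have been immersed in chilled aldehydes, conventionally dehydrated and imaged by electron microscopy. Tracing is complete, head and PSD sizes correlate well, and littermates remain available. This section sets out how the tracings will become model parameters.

Assign heads and PSDs their own correction factors, beginning with 1.22 for head diameter, 1.81 for head volume and 1 for PSD size. Correlated structures need not shrink together, and this preparation can contract heads while preserving PSDs. The raw ratio could therefore be about 45% too low. Scaling both structures alike would recover only part of that deficit, because it also enlarges PSD area.

Because results elsewhere are inconsistent, validate the starting factors in littermates. Send half of each animal's tissue through the existing protocol, and high-pressure freeze the remainder within minutes for freeze-substitution. Hold layer, resin and cutting orientation constant. Collect head areas and curved PSD lengths from approximately 300 random profiles per arm. Minimize χ² between the head-area distributions by multiplying fixed values by k, then adopt √k for diameter and k^1.5 for volume. Evaluate PSDs independently, and do not extend head factors to necks.

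Reject a single factor if the distributions diverge at either end. Report estimates for each mouse, alongside corrected and uncorrected model outputs.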